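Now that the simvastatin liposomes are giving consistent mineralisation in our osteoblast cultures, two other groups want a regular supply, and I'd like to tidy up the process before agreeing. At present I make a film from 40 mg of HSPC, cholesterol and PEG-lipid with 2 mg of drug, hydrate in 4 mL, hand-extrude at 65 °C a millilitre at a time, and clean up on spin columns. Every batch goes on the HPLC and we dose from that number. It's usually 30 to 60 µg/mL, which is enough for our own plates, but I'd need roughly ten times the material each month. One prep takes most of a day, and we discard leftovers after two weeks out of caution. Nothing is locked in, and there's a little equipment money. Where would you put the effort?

I'd put it into drug recovery. You start at 500 µg/mL and finish at 30 to 60, so unless the columns dilute it substantially, you lose about 90%. Recovering most of that would nearly cover the new demand.

1. Assay one batch before extrusion, after extrusion and after the column, plus a methanol extract of the membrane. My bet is that rigid HSPC and cholesterol exclude simvastatin, which is then filtered out. If drug and lipid disappear together on the column, try brief dialysis.
2. Screen small films of POPC or egg PC with 0 to 15 mol% cholesterol and your usual PEG-lipid, at 1:20 and 1:40 drug to lipid by weight. These extrude at room temperature but may release faster, so recheck mineralisation alongside empty liposomes.
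3. Test storage, since longer life means fewer preps. Buffer near pH 6 to 6.5 to slow lactone hydrolysis, and follow size, retained drug and the hydroxy acid peak for eight weeks, both refrigerated and frozen in 10% sucrose.
4. If you still need volume, buy a 10 mL gas-driven extruder. A jacketed one also lets you scale the existing recipe if the new one disappoints.

I'd promise the other groups a trial batch first, with matched empty liposomes, and settle the formulation before they start collecting data.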